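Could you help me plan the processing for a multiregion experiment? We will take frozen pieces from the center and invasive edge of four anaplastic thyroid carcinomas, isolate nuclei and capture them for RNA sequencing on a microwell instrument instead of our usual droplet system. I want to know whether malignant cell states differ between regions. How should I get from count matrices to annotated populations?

Set the mitochondrial ceiling at 50% of UMIs for every region. In some frozen anaplastic thyroid tumors, most nuclei form a high-mitochondrial cluster that includes probable cancer cells scarce elsewhere. The customary 5% limit could strip a region of the cells you want to compare. The signal also appears in tissue sections, so changing instruments is no reason to expect it to vanish.

Start with tissue whose RNA integrity number is at least 7. Correct ambient RNA, remove doublets and apply your normal gene and count thresholds. Regress out mitochondrial content with SCTransform and cluster.

The high-mitochondrial group may persist. Subcluster it and examine gene counts, intronic reads and several markers per lineage, since stray thyroglobulin RNA can imitate thyroid identity and anaplastic cells can pass for fibroblasts. Remove only groups with few genes, few intronic reads and no recognizable lineage.

The 50% figure has not been benchmarked against tighter limits, but it keeps the cluster available for identification. Label the remaining nuclei high-mitochondrial and include them in your comparison of center and edge.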